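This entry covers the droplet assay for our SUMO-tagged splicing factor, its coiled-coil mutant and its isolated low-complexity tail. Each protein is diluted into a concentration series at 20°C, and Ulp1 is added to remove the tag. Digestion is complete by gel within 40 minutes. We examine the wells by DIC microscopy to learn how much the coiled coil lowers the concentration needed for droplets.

1. Seal the chambers immediately after adding protease and hold them at 20°C, because evaporation would concentrate the protein.
2. Incubate for at least 12 hours. Fully cleaved, weakly interacting proteins can remain clear for 10 to 12 hours before condensing, so an empty well at two hours sets no bound.
3. Score all three constructs at the same late time, since early scoring inflates the coiled coil's effect.
4. Check again at 24 hours, because 12 may be insufficient. Keep waiting if droplets are reaching lower concentrations.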